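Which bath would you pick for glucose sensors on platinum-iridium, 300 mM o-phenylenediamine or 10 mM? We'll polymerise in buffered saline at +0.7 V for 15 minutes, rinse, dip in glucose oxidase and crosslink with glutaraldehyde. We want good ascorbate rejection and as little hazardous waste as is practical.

Leakiness is the obvious worry, but 10 mM is above the few millimolar that these films need to seal.

Thinning a film's precursor can matter in another way, by reducing how much protein gets caught during growth, possibly because less polymer precipitates. With glucose oxidase in the bath, this dilution can cut sensitivity roughly fiftyfold, despite the higher enzyme-to-monomer ratio and intact barrier. Results vary among labs, so check it if you ever entrap the enzyme.

That loss requires the enzyme to be present during polymerisation. Yours arrives after the rinse, so dipping and crosslinking set its loading. Choose 10 mM, which uses a thirtieth of the monomer. Deposit for your 15 minutes, apply the enzyme as planned, and calibrate as usual.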